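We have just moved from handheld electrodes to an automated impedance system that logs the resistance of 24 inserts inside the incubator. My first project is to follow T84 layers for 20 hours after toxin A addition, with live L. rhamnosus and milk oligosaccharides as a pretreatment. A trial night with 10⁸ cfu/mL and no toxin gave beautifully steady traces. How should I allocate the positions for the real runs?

Spend your positions on a tenfold inoculum series under toxin, centered near 10⁵ cfu/mL. Synergy can be lost above 10⁷, and your steady traces cannot rule that out, since an overdose may show only upon challenge. Continuous logging does not change this.

Use twelve positions for washed bacteria at 10³ through 10⁸, with and without oligosaccharides. Give three each to toxin only, oligosaccharides only, a 20% MRS broth reference and untreated cells. Apply treatments onto the cells two hours ahead, then challenge everything except the untreated inserts, using enough toxin to leave unprotected layers at about 20% of baseline.

From each trace, take R as the 20-hour resistance over baseline. Compute protection as 100 × (R_sample − R_toxin)/(R_MRS − R_toxin). Select the density at which the mixture most outperforms its two components summed, extending the series if an end wins.

Yellow medium near pH 5 is no reason to exclude a position. Support for the exact optimum is thin, so repeat the layout on separate nights before fixing your dose.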